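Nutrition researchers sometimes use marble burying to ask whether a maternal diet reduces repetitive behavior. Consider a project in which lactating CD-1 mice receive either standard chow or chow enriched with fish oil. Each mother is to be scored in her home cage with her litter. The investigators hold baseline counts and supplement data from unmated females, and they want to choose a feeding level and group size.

First establish that controls will bury enough to show a decrease. C57BL/6J mothers with pups cover about one marble in 20, in familiar and unfamiliar cages alike. Whether CD-1 mothers do so needs checking, so pilot untreated dams with and without litters. If pups suppress burying, test mothers alone, keeping litters warm and beyond hearing for a fixed period. Use about 16 × (SD / expected difference)² dams per group. Derive those values and the feeding level from dams, since repeated low-dose citalopram, for example, can suppress burying in separated mothers while sparing unmated females.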